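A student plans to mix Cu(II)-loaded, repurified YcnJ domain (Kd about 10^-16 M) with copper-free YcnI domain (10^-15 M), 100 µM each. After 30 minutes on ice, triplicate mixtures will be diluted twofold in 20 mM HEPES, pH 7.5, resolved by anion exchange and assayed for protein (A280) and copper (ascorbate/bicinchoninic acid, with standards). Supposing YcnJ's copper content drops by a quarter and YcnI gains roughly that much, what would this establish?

The copper starts on YcnJ, and the first question is whether all of it occupies the tight site. Loosely attached metal would pass readily to YcnI and mimic exchange. Repurification should remove most of it, however, and explaining the whole result would require about 25 µM to remain. A starting ratio near one copper per protein would make that implausible.

On mixing, the metal partitions between the proteins, leaving negligible free copper. If a fraction x moves, equal protein concentrations and the tenfold affinity difference give x²/(1 − x)² = 0.1, so x is about 0.24. A quarter is therefore just what equilibrium predicts, even though the acceptor binds more weakly. Twofold dilution does not shift this ratio, and HEPES competes negligibly.

On the column, copper could be stripped or left behind with protein, or the peaks could overlap. Stripping would not give YcnI a matching gain, and anion exchanger has little attraction for Cu(II). Loaded YcnJ trailing into the YcnI peak would carry copper there, but would not lower the copper per protein in a clean YcnJ peak. A gel of the fractions would confirm the separation.

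In the assay, ascorbate reduces the metal and bicinchoninic acid captures Cu(I). Any copper remaining protein-bound would be undercounted relative to the standards. Yet the matching loss and gain, calculated with each domain's own extinction coefficient, argue against a substantial hidden pool.

The result would establish that Cu(II) moves from YcnJ to YcnI in vitro, to about the extent their affinities predict. Because unaided release from so tight a site should take months or longer, as a rough estimate, transfer this fast suggests ligand exchange during transient protein contact. It would not prove a specific complex or the direction of transfer in cells. Starting with loaded YcnI should give the same final distribution, roughly three quarters on YcnJ, if equilibrium is reached.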